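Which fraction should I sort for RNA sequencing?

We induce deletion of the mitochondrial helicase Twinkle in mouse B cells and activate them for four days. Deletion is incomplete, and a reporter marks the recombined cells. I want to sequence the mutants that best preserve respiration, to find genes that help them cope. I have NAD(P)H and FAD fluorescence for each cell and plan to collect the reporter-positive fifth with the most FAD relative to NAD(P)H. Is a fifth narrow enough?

Before choosing its width, find out what that gate contains, because it could enrich for your most impaired cells. A sudden respiratory block lowers FAD/(NAD(P)H+FAD), but prolonged failure of mitochondrial DNA replication can raise it, since NAD(P)H stays near its resting level through activation. Your supposed coping genes might then be markers of respiratory failure.

Run a pilot first:

1. Prepare resting and activated samples, using reporter-negative cells as internal controls and matching surface-marker subsets.
2. Give aliquots 45–60 minutes in glucose-free or glucose-containing medium, since glucose can change the separation. Keep the temperature steady.
3. Sort small high-ratio and low-ratio fractions before adding any drug, as treatment moves cells between gates.
4. Read each fraction's median NAD(P)H, add oligomycin titrated around 10 µM, and follow it to a plateau.

A rise resembling that of activated controls supports preserved respiration. A high ratio with resting-like NAD(P)H and hardly any rise argues against it. Findings are inconsistent across laboratories, so check each fraction's oxygen consumption, then sequence untreated cells from whichever gate passes.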